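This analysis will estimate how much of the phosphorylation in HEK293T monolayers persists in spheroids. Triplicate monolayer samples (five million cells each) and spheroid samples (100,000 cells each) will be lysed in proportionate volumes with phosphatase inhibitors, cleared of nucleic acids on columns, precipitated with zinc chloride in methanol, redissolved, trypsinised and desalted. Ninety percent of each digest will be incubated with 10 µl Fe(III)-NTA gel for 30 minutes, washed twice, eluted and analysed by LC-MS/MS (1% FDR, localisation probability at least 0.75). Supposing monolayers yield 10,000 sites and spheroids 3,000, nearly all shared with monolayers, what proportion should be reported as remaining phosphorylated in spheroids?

Before dividing 3,000 by 10,000, compare what enters each enrichment. At roughly 100 to 200 pg of protein per cell, your monolayers supply 500 to 1,000 µg and your spheroids only 10 to 20 µg. If phosphopeptides make up roughly 1% of the digest, that is 5 to 10 µg against 100 to 200 ng, before losses.

Proportionate lysis volumes match the starting concentration, but the fiftyfold difference in amount remains. Columns, a barely visible pellet, tube walls and desalting all take a larger share of the small sample. The same 10 µl of gel also offers fifty times more surface per unit of peptide, favouring nonspecific binding and incomplete recovery. Even with perfect recovery, a site at ten times the detection limit in monolayers would fall to a fifth of that limit in spheroids with no change in phosphorylation. Phosphopeptide signals span orders of magnitude, and many sit near the limit, so input alone could readily account for 7,000 missing sites. Your FDR and localisation filters govern the reliability of what you detect and say nothing about absences.

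Could spheroids really have less phosphorylation? Slower proliferation and restricted nutrients could reduce some sites, but eliminating 70% would be an extraordinary change. A smaller list nested almost entirely within the larger one is just what shallower sampling predicts, particularly if the shared sites are the most intense in monolayers.

You should not report 30% as remaining phosphorylated, because these data cannot determine that proportion. You can say that about 30% of monolayer sites were also detected in spheroids at fiftyfold lower input, and true persistence is probably much higher. Process 100,000-cell monolayer samples through the whole workflow, or pool spheroids to match protein input, then compare site intensities corrected for protein abundance. I would expect the small monolayer samples also to yield only a few thousand sites.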